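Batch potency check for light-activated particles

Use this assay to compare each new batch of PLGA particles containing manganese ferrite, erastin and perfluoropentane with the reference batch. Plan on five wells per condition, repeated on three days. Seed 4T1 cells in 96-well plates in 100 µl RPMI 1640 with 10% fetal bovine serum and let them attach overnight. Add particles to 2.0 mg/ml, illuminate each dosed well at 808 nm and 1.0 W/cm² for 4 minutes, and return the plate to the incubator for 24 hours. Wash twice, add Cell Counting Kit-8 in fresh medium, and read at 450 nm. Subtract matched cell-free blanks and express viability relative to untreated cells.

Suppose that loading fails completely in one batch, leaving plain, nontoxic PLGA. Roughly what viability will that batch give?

With no ferrite, erastin or perfluoropentane, I have no absorber, drug or vaporising core, so I need to ask whether anything else separates these wells from untreated ones.

The laser is one difference, and 240 J/cm² sounds substantial. However, water, medium and plain PLGA absorb very little at 808 nm. A well receives about 77 J, and its 3 mm of liquid absorbs roughly 0.6%, enough to warm 100 µl by about 1 °C even without heat loss. Killing within four minutes would need temperatures in the mid-forties or above. Direct light damage is also unlikely at this wavelength without a sensitiser.

Residual particles could scatter light at 450 nm and inflate the reading, since 2.0 mg/ml is turbid. Two washes should remove most of them, and matched blanks account for those left on the plastic. Particles retained by cells escape that correction, but should contribute little beside the formazan signal from a healthy culture.

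I expect viability near 100%, roughly 90–110% with ordinary assay variation. The empty batch would therefore clearly fail the potency check against an active reference.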